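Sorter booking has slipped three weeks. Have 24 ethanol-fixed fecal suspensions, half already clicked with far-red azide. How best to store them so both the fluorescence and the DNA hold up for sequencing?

Keep them all at -20°C in 50% ethanol in PBS, in the dark. Three weeks should be fine for both dye and DNA.

1. Wash the clicked samples twice first, including 1 mM EDTA in the first wash, because leftover copper damages DNA.
2. Leave the others unclicked until a day or two before sorting. If the halves are different experimental groups, click them now instead so storage doesn't confound the comparison.
3. Use tightly sealed, low-binding tubes, and freeze a pellet of each at -80°C as an unsorted reference.
4. On sort day, wash into PBS, filter and add your DNA counterstain fresh.

Run a little of one clicked sample now and again a few days before the sort to confirm the signal has held.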